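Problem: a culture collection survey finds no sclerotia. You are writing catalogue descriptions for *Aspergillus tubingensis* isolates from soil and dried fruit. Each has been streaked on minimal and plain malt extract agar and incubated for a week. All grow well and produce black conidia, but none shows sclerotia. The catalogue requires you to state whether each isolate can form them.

The usual response is to enter "absent", but routine plates can conceal this ability. Laboratory *A. niger* looks equally bare, yet forms abundant sclerotia on malt extract agar containing 1% (v/v) Triton X-100. Spread 25–100 conidia per plate on that medium and inspect colony margins after six days at 30°C. Avoid minimal and complete bases, where induction fails. Other species need their own validation, so include responsive *A. niger* as a control and try 0–1% detergent and a second base, such as oatmeal agar. Record remaining negatives as "not observed under these conditions".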